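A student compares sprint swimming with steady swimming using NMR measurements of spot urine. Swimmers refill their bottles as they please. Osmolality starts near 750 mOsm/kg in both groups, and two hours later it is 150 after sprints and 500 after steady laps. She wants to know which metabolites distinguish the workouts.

**Question 1. What would dividing by osmolality do to a reading that stays at 15 µmol/L?**

It would rise by 750/150, or fivefold, after sprints and by 750/500, or 1.5-fold, after steady laps. Water alone would produce both a time effect and a workout effect. Background signals and constants substituted for nondetects behave this way.

**Question 2. What must she establish before dividing?**

Each metabolite must remain quantifiable, so she inspects the most dilute spectra and tallies low values by time and workout. It must also dilute with the urine, so she plots raw concentration against osmolality on logarithmic axes, pooled and within groups. She divides reliable metabolites with slopes close to one, excludes unreliable ones and studies flat ones separately. No threshold has been validated, so the slope's uncertainty matters.

**Question 3. Would getting the same answer with creatinine confirm a result?**

No. Creatinine also falls in dilute urine, so dividing by it inflates the same flat readings. Any result shaped like 1/osmolality needs another look at the raw peaks.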